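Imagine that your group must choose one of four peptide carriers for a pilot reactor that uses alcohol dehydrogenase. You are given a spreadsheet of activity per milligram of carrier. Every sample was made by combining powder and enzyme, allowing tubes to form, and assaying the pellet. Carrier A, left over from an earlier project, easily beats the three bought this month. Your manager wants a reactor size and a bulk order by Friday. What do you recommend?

Hold the order, because both decisions depend on a ranking that may reflect shelf age. Loose peptide molecules can inhibit an enzyme that is comfortable on completed tubes. Carrier A may have partly assembled in its bottle, and a fresh shipment could lose that advantage. We know this from RubisCO and only a handful of peptides, so test your dehydrogenase in plain buffer, then against matched amounts of fresh peptide and isolated tubes.

If the fresh peptides inhibit, rank the carriers again, adding the enzyme last. Sonicate each briefly at 10–20 mM and wait three days at room temperature. Spin for an hour at 4 °C and about 400,000 g, and pour off the monomer. Now resuspend, bind a range of enzyme amounts for 16–20 hours at 4 °C, and assay the repelleted tubes.

Divide pellet activity by carrier mass, and confirm your winner with an independent batch. Your required reactor activity divided by that figure gives a first estimate of how much to buy. The original spreadsheet could mislead you tenfold.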